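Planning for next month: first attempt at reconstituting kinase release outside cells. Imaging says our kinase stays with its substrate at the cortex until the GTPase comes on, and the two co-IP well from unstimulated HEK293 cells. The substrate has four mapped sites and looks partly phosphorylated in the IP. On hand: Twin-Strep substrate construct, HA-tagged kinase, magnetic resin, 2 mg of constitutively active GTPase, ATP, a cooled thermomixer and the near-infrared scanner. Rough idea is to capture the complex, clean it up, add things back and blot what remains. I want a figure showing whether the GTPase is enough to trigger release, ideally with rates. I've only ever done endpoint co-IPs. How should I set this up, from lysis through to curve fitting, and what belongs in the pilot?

Follow kinase release from immobilized substrate, with and without ADP preloading. If your kinase stalls holding ADP, washing can strip it, letting ATP complete phosphorylation and trigger release, so the GTPase looks dispensable.

1. Lyse cold in HEPES, 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors.
2. Capture for 45 minutes and wash three times quickly, finishing in buffer with 10 mM MgCl2.
3. Preincubate half with 10 µM ADP, long enough that ATP-only release stops falling. Don't wash again.
4. On both halves, pilot buffer, 100 µM ATP, 5 µM GTP-loaded GTPase, and both. Remove free GTP first.
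5. Shake at 16°C, sampling each slurry at 0, 1, 3, 10 and 30 minutes.
6. Blot beads and supernatants, normalizing bound HA to substrate, then time zero.
7. Fit an exponential with a plateau, eventually comparing three independent lysates and adding a GDP-loaded control.

Look for preloading to slow ATP-only release and the GTPase to restore it. If nothing releases, try 25°C, then suspect missing partners. If buffer alone releases kinase quickly, go colder. Other proteins may co-purify, so strict sufficiency needs purified components.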